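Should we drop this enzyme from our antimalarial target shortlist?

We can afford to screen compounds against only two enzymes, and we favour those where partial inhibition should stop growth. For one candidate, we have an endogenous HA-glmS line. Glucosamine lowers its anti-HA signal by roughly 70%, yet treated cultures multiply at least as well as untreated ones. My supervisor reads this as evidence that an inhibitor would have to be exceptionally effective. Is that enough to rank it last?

Not yet, because that ranking assumes the treated parasites have 30% of their normal enzyme. You only know that they have 30% of what the edited line makes, and the cassette itself can alter that amount. If the line started at three times the parental level, treatment would leave 90% of normal.

Culture the parent and independent tagged clones with and without glucosamine, using at least three biological replicates. Measure the enzyme in stage-matched samples by targeted mass spectrometry or a native-protein antibody, since the parent is invisible to anti-HA. From normalised signals, calculate:

Residual relative to wild type = (untreated tagged/untreated parent) × (treated tagged/untreated tagged).

Track growth in all four groups, ideally over three cycles, and check that glucosamine leaves the parent unaffected.

A residual near one means that vulnerability remains untested, so obtain stronger depletion before ranking. A low residual with parental growth supports lowering its priority, although it does not prove the enzyme dispensable. There is too little evidence to predict your locus's baseline without measuring it.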